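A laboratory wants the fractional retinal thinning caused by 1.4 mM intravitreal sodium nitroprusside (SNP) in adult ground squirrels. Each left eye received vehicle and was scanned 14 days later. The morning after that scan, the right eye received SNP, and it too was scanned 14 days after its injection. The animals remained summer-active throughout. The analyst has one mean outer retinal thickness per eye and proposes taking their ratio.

Begin with two eyes that share a starting thickness B, which would otherwise stay stable. If the drug-treated eye loses a fraction t, its scan reads R = B(1 − t). If the vehicle eye has lost a fraction c when it is scanned, it reads L = B(1 − c). Dividing cancels B, so the apparent thinning is:

1 − R/L = 1 − (1 − t)/(1 − c).

This recovers t when c is zero. That condition can fail when both eyes are imaged after a damaging SNP injection, since limited evidence indicates that the opposite retina can degenerate as well. A positive c pulls the estimate downward, and baselines and separate vehicle-only animals are then needed.

In this schedule, however, L was recorded before the animal had received any SNP. Later injury to the left eye cannot alter a scan already taken. The drug's contribution to c is therefore zero, and the expression reduces to 1 − R/L = t.

The proposed ratio is appropriate. Compute 1 − R/L for each squirrel, then report the average with a confidence interval across animals.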